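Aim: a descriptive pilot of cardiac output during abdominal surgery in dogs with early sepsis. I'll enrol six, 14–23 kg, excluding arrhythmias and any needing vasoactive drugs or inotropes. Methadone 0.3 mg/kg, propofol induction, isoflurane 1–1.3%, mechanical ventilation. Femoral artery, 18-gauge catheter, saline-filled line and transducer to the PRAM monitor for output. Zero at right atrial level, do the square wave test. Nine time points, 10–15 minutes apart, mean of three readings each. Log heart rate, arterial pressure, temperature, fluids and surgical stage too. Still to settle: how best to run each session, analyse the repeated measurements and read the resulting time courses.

Let's begin with what PRAM does: it estimates stroke volume from the shape of the arterial pulse. A bubble, clot or resonant line can therefore change the reported output substantially. Our femoral catheter and square wave test address that well, provided we recheck after sampling, repositioning or any waveform change.

Sepsis and isoflurane also alter vascular tone, which can bias a pulse-derived estimate. That would matter most in severe vasoplegia or with vasopressors, and our enrolment largely avoids both. We cannot establish absolute accuracy without a reference method, but a descriptive pilot does not require that.

Finally, a dog may need support after enrolment. We treat it promptly, keep its earlier readings and report the event, so the curves do not silently represent only the most stable dogs.

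The plan can go ahead. In each session we let anaesthesia and ventilation settle, zero, test damping and take baseline before incision. We take each triplicate during steady rhythm, away from cautery and flushing, noting end-tidal isoflurane, carbon dioxide and boluses. We re-level whenever the table moves.

For analysis, we index output to body size and plot all six dogs, in absolute terms and as change from baseline, alongside stroke volume, heart rate and pressure. A simple mixed model with dog as a random effect, or a Friedman test for complete series, is sufficient. We read shared changes as trends in PRAM-estimated output under this protocol, without attributing them to sepsis alone, and use the variability to size the next study.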